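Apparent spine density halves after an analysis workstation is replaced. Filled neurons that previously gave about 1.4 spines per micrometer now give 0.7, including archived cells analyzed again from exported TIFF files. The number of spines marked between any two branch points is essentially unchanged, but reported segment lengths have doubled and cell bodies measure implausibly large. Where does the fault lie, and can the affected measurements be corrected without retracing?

The fault is almost certainly spatial calibration, with the new workstation assigning twice the true micrometers per pixel. Exported TIFFs often lose their scale, so the software may be applying a default or the wrong objective profile. Confirm by comparing its pixel size with an original acquisition file or a stage micrometer image.

You don't need to retrace. Back up the files, then correct them using the exact calibration ratio:

- For 2D tracings with a ratio of two, halve lengths and diameters, double densities, and divide areas by four.
- For 3D tracings, check the z-step separately, rescale the affected coordinates and recompute lengths.

Rerun anything based on distance, such as Sholl analysis or spine classification. Save the correct calibration and check that an archived cell returns to about 1.4.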